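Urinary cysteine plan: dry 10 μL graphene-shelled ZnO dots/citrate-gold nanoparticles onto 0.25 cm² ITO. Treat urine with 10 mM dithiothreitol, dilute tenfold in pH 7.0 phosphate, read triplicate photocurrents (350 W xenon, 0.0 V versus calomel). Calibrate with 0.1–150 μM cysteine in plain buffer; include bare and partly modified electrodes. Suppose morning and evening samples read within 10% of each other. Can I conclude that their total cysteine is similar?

The photocurrent comes from electron donors consuming photogenerated holes. Gold favours thiols by binding them, but does not single out cysteine. Could other donors contribute enough to matter? Urine contains very roughly 100–300 μM total cysteine, or 10–30 μM after dilution. Diluted urate will be roughly 200–400 μM, and ascorbate can rival or exceed cysteine, depending on diet.

The larger problem is the added dithiothreitol. It reaches the electrode at about 1 mM, some thirty to a hundred times the cysteine level, and is an easily oxidised dithiol that binds gold strongly. Reducing urinary disulfides consumes only a small part of it. Both samples get the same dose, so it will probably dominate or saturate both signals and pull them together, even if cysteine differs severalfold. Buffer standards and partly modified electrodes cannot correct for this.

I should run a dithiothreitol-only blank, switch to a removable immobilised reductant, and check spike recovery and agreement with HPLC in urine.

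No, these matching readings would not show that total cysteine is similar.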